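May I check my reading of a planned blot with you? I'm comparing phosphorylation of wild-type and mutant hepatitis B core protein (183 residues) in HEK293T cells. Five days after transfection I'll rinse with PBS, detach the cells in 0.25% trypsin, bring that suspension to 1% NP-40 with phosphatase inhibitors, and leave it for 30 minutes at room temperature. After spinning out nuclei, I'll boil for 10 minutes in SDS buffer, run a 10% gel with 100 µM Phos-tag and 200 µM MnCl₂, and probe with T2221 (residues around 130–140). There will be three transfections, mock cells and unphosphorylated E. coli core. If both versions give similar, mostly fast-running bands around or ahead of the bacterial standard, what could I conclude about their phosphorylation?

If this blot misled you despite good controls, I would look first at the harvest. You add NP-40 directly to the trypsin suspension, with no quench, wash or protease inhibitor. That exposes core to roughly 2.5 mg/mL trypsin for 30 minutes at room temperature, and phosphatase inhibitors won't stop it.

Core's C-terminal tail, roughly residues 150–183, is flexible, arginine-rich and carries the main phosphorylation sites, making it an excellent trypsin substrate. Capsid assembly could shelter some tails, but they become transiently exposed, and unassembled core has no such protection. Most molecules would need clipping to dominate the blot, which is likely at this dose. The compact assembly domain would largely survive, retaining the T2221 epitope, and run fast because it is shorter and has lost its phosphates.

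Your controls would miss this. Mock cells test antibody specificity, the bacterial standard never meets trypsin, and all three transfections get the same digestion. Bands ahead of the standard are the clue, since full-length protein should run no faster than its unphosphorylated form.

You could therefore conclude nothing about phosphorylation, including whether wild type and mutant are alike. The likeliest reading is that both have lost their tails. Instead, scrape the cells into cold PBS and lyse on ice with EDTA-free protease and phosphatase inhibitors, or lyse directly in hot SDS buffer. Confirm full-length core at about 21 kDa on an ordinary gel, where clipped core would be roughly 17 kDa, then repeat the Phos-tag run with a phosphatase-treated aliquot.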